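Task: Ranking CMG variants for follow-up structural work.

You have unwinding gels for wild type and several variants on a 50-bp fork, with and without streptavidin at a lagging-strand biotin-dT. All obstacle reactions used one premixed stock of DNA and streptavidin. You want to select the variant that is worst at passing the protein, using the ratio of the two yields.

Likely problem: The ratio may rank loading ability. Premixing can cost about half the product, seemingly because CMG has trouble getting onto the occupied fork.

Remedy: Repeat with each variant preincubated on free DNA in ATPγS. Saturate the biotin sites next, then initiate with ATP plus excess biotin. Calculate your ratios from these reactions.

Also check: Spontaneous streptavidin release can make an obstacle look passable. Choose traptavidin or a longer linker, and measure retention under biotin challenge without helicase. Use the annealed fork, because stable binding to the lone oligonucleotide conceals loss from duplex DNA.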